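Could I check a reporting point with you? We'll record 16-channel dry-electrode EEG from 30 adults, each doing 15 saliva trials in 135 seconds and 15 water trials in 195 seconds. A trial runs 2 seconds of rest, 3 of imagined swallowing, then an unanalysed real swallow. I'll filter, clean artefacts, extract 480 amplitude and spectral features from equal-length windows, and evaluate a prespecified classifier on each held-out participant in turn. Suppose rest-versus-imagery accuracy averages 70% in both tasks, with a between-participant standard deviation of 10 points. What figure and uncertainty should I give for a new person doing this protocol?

The main thing to separate is uncertainty in the group average from uncertainty in one person's result. With 30 participants and a standard deviation of 10 points, the standard error is about 1.8 points, giving a 95% confidence interval of roughly 66% to 74%. A new individual also brings the full between-person spread, so their prediction interval is 70 ± 2.05 × 10 × √(1 + 1/30), or about ±21 points.

Each score also rests on only 30 windows per task, which contributes roughly 8 points of sampling noise if the windows are independent. That is much of your observed spread, so people's underlying accuracies probably differ less than their scores do. It is already included in the 10 points, though, and a new person doing the same 15 trials will face the same noise, so you should neither add nor subtract it. Overlapping training sets make the intervals approximate, but are unlikely to alter them greatly, provided any feature selection and scaling use only the training participants.

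The fixed sequence matters for interpretation. Trials last about 9 or 13 seconds, rest follows the previous swallow, and imagery comes just before the next one. Recovery, motor preparation or residual muscle activity could therefore supply a substantial part of the discrimination. That would matter for a claim about pure imagery or a self-paced device, but your new person will go through the same sequence, so it does not bias this prediction.

For each task, I would report an expected accuracy of 70%, with an approximate 95% prediction interval of 49% to 91% for a new person's measured score. Give 66% to 74% separately as the confidence interval for the mean. Describe it as discrimination between the rest and imagery periods of this cued protocol in similar adults, noting that some individuals will score near the 50% chance level.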